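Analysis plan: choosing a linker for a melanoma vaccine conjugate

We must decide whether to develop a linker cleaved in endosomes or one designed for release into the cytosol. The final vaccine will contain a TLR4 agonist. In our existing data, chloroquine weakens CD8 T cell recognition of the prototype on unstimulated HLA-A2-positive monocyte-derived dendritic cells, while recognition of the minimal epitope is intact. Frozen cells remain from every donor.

T cell responses depend on available MHC-I as well as on processing. Chloroquine at 25 µM for three hours can lower surface HLA-A2 without affecting the minimal-epitope control, probably because excess peptide saturates the response. Evidence for this is limited, so we will check our own cells before choosing a linker.

For each donor, inhibitor and activation state, we will stain HLA-A2 under assay conditions and calculate (drug fluorescence − background)/(vehicle fluorescence − background). We will also retest the epitope at a dose matching the prototype's response. Wherever HLA-A2 falls or is unmeasured, inhibition will be recorded as drug sensitivity and will not count toward the endosomal linker.

Routes will be assigned using epoxomicin, MG132 and a cathepsin S inhibitor, provided they preserve HLA-A2 and viability. We will analyze cultures with and without 100 ng/ml LPS, added with antigen, separately, because TLR4 stimulation can make presentation proteasome-dependent.

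The LPS arm will guide development because it better represents the vaccine. Sensitivity to both proteasome inhibitors there, confirmed by TAP blockade, will favor cytosolic release.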